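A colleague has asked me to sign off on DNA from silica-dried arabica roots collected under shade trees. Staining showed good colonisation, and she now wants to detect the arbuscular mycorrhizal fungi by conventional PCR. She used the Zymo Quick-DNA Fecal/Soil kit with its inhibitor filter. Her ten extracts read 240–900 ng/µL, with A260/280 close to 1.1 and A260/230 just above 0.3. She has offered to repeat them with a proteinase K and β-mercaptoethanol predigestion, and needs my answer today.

Keep all ten and run a test amplification before repeating anything. If I failed them on absorbance, I would be assuming that whatever absorbs the light also blocks the enzyme once diluted. That need not be so, and coffee extracts from this kind of kit can give good bands at these ratios. Even CTAB preps that look a bit purer can fail.

I will ask her to dilute each by one twentieth of its reading, which means 12-fold to 45-fold. Inflated readings need not worry us much, since the amplicon is short and present in many copies. Each 25 µL Taq reaction gets 2 µL, with 1 µM of both AMV4.5NF and AMDGR. I will approve whatever yields a distinct product near 300 bp while the no-template lane stays clear. The rest get more template, less template and an amplifiable spike to separate inhibition from scarce target.

Predigestion would roughly double extraction time and improve the ratios, with no demonstrated gain in detection. The evidence is slim, so my approval will rest on her gel and cover only this assay.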